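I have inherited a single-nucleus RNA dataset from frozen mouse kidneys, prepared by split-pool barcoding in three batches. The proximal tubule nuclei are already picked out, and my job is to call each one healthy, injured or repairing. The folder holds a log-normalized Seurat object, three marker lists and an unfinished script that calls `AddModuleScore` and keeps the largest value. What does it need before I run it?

Keeping the largest value assumes that my three scores share a zero, and I cannot assume that. Whether the RNA comes from nuclei or cells, Seurat picks controls from coarse expression bins. Abundant tubule markers may differ greatly from their top-bin companions, shifting each list by its own amount. Even with no shared markers, I could end up calling nearly everything injured.

I will write in Adjusted Neighborhood Scoring instead. I need one gene ranking, by mean expression over tubule nuclei from all three batches, since separate runs would change the controls. Markers in the top 50 have to go. Working list by list, I will exclude its members, slide a 100-gene window along the ranking, and pair each marker with the window whose average best matches its mean. A nucleus then scores the mean of (marker expression − mean expression of its window), and its highest score sets its label.

Afterward I will look for overall means near zero and inspect scores in independently annotated clusters. Repair is gradual, so I will save the continuous values too.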